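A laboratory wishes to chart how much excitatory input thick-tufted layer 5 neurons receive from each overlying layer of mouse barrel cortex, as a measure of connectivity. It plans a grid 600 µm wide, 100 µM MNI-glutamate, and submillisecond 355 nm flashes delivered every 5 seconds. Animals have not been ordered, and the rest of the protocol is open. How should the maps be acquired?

The method counts a connection only if the sending cell fires, yet it stimulates that cell's inhibitors too. Any survey that wakes a quick suppressor along with its target risks an undercount, and the undercount will vary with the local strength of suppression.

Under each flash, parvalbumin (PV) interneurons reach threshold first and probably veto spikes in nearby excitatory cells. A conventional chart would therefore be too faint and also distorted. On present, thin evidence, it misses at least a quarter or so of layer 2/3 input and more than a third of layer 4 input.

The hidden input is revealed by silencing PV cells for a moment around each flash. Drugs serve poorly, since GABA-B blockers spare fast inhibition and GABA-A blockers produce epileptiform activity. Order PV-Cre mice, inject Cre-dependent eNpHR3.0 virus, and wait 2–4 weeks. Accept only slices in which expression covers the entire grid. Through a dichroic that reflects yellow and passes UV, apply full-field 593 nm light from 7 ms before until 60 ms after each flash, strong enough to eliminate evoked spikes in labelled PV cells.

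Record near −60 mV, with and without yellow light, summing EPSCs that begin at 3–25 ms and subtracting the expected spontaneous contribution. Present the silenced chart as a lower bound on connectivity, alongside each layer's silenced-to-control ratio.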